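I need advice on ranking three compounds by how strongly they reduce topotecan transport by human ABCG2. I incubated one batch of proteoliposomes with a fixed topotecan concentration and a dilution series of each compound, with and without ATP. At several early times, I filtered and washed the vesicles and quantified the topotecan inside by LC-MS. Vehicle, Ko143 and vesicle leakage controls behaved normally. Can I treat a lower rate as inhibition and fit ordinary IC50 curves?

Yes, go ahead with the ordinary fits. A lower rate is ambiguous when ATP hydrolysis stands in for transport, especially in nanodiscs, where empty ABCG2 cycles so quickly that a transported drug can slow it. You measured the topotecan inside the vesicles, so a decrease directly reports the effect you want to rank.

First, fit uptake against time over the linear interval. Subtract the matching slope without ATP, then express the difference as a percentage of the vehicle value. Your Ko143 samples show where complete inhibition lies.

Next, fit each series to y = bottom + (top − bottom) / (1 + ([I] / IC50)^h), where [I] is the compound concentration and h is the Hill slope. Check that your concentrations bracket the midpoint, and report a bound if they do not.

Finally, repeat the experiment independently and rank the compounds by IC50, giving confidence intervals and maximal inhibition. State the topotecan concentration, because the values can depend on it. You can then describe the active compounds as inhibitors of topotecan transport under those conditions.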